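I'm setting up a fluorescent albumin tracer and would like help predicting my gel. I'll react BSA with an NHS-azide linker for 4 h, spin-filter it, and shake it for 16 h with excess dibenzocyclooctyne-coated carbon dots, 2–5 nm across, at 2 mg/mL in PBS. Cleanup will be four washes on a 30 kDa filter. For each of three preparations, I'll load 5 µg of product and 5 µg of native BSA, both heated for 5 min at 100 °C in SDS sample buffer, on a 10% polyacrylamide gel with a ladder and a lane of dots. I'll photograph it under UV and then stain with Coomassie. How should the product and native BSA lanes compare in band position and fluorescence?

I expect the NHS linker to put several azides on each BSA, adding little mass, and the click reaction to attach dots through triazoles. Those links survive boiling in SDS, with or without reductant. A dot of this size adds roughly several to tens of kilodaltons, although its charge and shape make the apparent shift hard to calculate. Since both partners carry multiple reactive groups, some bridging is likely, limited by the excess of dots.

Could adsorption imitate this? Albumin is sticky, and adsorbed dots might survive the filter washes. But to shift the band they would have to stay attached after the protein is unfolded at 100 °C, coated with SDS and electrophoresed. I'd expect that to remove nearly all of them. Azide-free BSA mixed with dots would confirm it, but I doubt adsorption will contribute much.

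I also wouldn't count on a 30 kDa filter passing the largest free dots. Any leftovers should run like the dots-only lane, so I can recognise them by position and by the lack of a matching protein band.

I therefore predict that native BSA will give a sharp Coomassie band near 66 kDa with essentially no visible fluorescence. The product should run more slowly, as a broader band or upward smear that fluoresces under UV and then stains with Coomassie in the same place. There may also be some dark, unconjugated BSA near 66 kDa and some fluorescent crosslinked material near the well.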